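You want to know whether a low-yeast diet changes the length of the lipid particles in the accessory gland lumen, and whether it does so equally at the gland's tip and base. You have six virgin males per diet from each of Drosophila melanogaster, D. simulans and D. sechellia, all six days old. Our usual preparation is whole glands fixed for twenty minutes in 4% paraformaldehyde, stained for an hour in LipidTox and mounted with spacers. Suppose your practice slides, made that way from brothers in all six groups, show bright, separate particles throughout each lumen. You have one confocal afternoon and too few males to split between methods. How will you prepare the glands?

I have thirty-six males, one afternoon and a measurement that depends on seeing where each particle ends and where it sits in the gland. The practice slides show bright, separate particles throughout the lumen in all six groups, which points straight to the usual fixed whole mount.

If that choice later proved misleading despite careful work, the likeliest explanation would be that fixation had changed the particles. The secretion is rich in protein, and cross-linking could shrink it or clump the lipid within it. Should low yeast make the secretion more dilute, the distortion might differ between diets and pass for a biological effect.

How much reason do I have to expect that? Serious clumping or collapse should leave fused masses or empty regions, and the brothers show separate particles throughout on both diets. Subtle shrinkage remains possible, since a good image does not prove native dimensions. However, a brief aldehyde fix without solvents should preserve neutral lipid reasonably well. Live glands would bring contraction, leakage and moving contents, which would threaten the comparison of tip with base much more directly.

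Poor dye penetration might have made one region or species appear to have shorter particles, but the brightness throughout each lumen argues against it. Flattening could stretch particles or displace them, and the spacers address that. Opening the glands might improve the optics, though it would destroy the positional information I need.

That leaves ordinary measurement concerns. Confocal resolution is poorer along the optical axis and deteriorates with depth, so tip and base should be sampled at comparable depths. Two short stacks per male makes seventy-two stacks, which is tight but plausible at about three minutes each with the slides ready beforehand.

I will prepare all the glands whole, with twenty minutes in 4% paraformaldehyde, an hour in LipidTox and spacers under the coverslip. I will interleave the six groups during preparation and imaging, and take the tip and base stacks at matched depths. I am fairly confident this will give a fair comparison of lengths, though somewhat less sure of their exact values in life.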